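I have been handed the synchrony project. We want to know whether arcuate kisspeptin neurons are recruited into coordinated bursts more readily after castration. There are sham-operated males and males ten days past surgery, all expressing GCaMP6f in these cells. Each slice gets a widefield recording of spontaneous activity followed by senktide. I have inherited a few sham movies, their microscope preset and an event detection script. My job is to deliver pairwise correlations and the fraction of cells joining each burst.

Both measures depend on detecting events equally well in each group, so I need to settle acquisition first. After castration these neurons can be several times brighter at rest, even with apparently similar indicator protein and no extra baseline events. The sham preset could push their responses into the camera's ceiling, hiding events and distorting correlations. Dimming everything could lose sham events in noise and make those cells seem less coordinated.

1. I will pilot senktide in both groups before collecting the series. This matters most, since castrated tissue also responds more strongly and no script can restore clipped peaks.
2. In case we report resting brightness, I will start each slice at one shared, nonsaturating setting. That comparison will use background-subtracted, event-free frames, with cells nested within slices and mice.
3. If the movies need different settings, I will leave exposure and gain alone and vary illumination until baseline histograms match. My starting target is a 90th-percentile intensity below about 30% of full scale. Shams may need almost all the available light.
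4. I will log settings and measure delivered power. Matching conceals the brightness difference, but (fluorescence − camera offset)/(power × exposure) recovers it approximately.
5. I will give the script ΔF/F0 = (F − F0)/F0, using resting fluorescence as F0, and scale thresholds to each cell's noise. A larger F0 makes an identical absolute rise look smaller, so amplitudes need caution.

Before calculating synchrony, I will confirm that peaks are unclipped and that adjusted baselines and bleaching are comparable.

Evidence for the brightening is narrow, and its direction is firmer than its size, so my pilot will determine the actual power. I would need a protein measurement to blame expression, or calibrated ratiometric or lifetime imaging to claim raised resting calcium.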